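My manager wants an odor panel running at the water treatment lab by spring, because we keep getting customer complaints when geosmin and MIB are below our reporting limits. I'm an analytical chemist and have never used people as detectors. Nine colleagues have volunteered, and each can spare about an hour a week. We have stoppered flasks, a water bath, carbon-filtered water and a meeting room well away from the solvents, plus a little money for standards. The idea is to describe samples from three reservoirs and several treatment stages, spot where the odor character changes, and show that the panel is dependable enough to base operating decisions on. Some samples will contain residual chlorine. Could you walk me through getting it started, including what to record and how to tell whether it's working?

I'd use Flavor Profile Analysis (Standard Methods 2170), smelling only, with at least five people per session. Spend eight weekly sessions learning the drinking water odor wheel and the 0 to 12 intensity scale. Screen and train with geosmin and MIB at roughly 5, 10, 25 and 50 ng/L, then add chlorine and grassy references.

Warm 200 mL in a stoppered 500 mL flask at 45 °C for 15 minutes, then swirl and sniff. Present six to eight coded flasks in random order, including a blank, spike and duplicate, resting two minutes between them. Everyone scores alone before discussion. Ban fragrances and scented detergent.

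Chlorine masks earthy odors, so compare treatment stages with and without quenching by minimal ascorbic acid, and include a quenched blank. Collect in glass without headspace, refrigerate and test within 24 hours.

Record source, times, chlorine residual, quenching, individual descriptors and intensities, consensus and instrument results. Reasonable starting targets are duplicates within two points, 80 percent detection of 10 ng/L spikes, and earthy calls on under 10 percent of blanks. Chart these alongside complaints for two months before setting action levels.

If descriptors still disagree after training, one person's "earthy" may be another's "musty." To check whether they agree on where the odor changes, calculate Euclidean distances between samples from each person's own scores, then correlate those distances between people.

For borderline decisions, add triangle tests, where six correct out of nine is significant. If training proves too slow, simply rate earthy odor against your spikes.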